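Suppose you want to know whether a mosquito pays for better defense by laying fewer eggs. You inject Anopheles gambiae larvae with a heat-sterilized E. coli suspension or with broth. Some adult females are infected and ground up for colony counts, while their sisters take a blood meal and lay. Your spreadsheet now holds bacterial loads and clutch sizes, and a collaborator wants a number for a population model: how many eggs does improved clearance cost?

Before you can price a benefit, you must have produced one. Dead E. coli injected into larvae may leave adult clearance unchanged. Equal clutches would then tempt you to call protection free, when these females never had any.

So rebuild the experiment around live, tetracycline-sensitive E. coli, putting about 34,000 colony-forming units in 69 nL into each early fourth instar. Expect female loads to drop by a little over half. Verify that by challenging five-day-old adults with a resistant strain and plating on tetracycline a day later. Only then compare their sisters' clutches.

You will object that live bacteria carry into the adult. They do, and that persistence may be why they work. Run untreated, broth and heat-killed groups, plus undegradable microspheres, which can protect without infection. The beads also help you separate the cost of defense from the cost of harboring bacteria. Plate unchallenged adults without antibiotic too, since the persistence explanation is still tentative.

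Finally, tell your collaborator that better clearance does not imply longer life or resistance to malaria.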